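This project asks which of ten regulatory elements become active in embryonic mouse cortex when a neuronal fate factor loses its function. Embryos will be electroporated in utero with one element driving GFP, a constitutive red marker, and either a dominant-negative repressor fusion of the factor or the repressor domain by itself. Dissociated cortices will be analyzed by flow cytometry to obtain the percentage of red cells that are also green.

The customary analysis accepts any significant gain over the repressor domain, which overcalls activation because such fusions can lift unrelated enhancers too. An empty reporter may remain near zero throughout and conceal this.

Our panel will therefore include an enhancer from an unrelated cortical cell type, in the same vector and under both treatments. It must be measurable at collection, and neither it nor its cell type may be specifically controlled by our factor.

With about four embryos per group, we will compute each reporter's fold change as its mean percentage under the fusion over its mean under the repressor. We will then divide each candidate's fold change by the reference's. An element will qualify only if it rises significantly and this ratio's adjusted confidence interval lies above 1 in two independent experiments. Raw percentages will be checked for saturation and unstable low baselines.

A general lift of two- to fourfold is plausible but poorly established across tissues, so we will rely on the value measured in cortex.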